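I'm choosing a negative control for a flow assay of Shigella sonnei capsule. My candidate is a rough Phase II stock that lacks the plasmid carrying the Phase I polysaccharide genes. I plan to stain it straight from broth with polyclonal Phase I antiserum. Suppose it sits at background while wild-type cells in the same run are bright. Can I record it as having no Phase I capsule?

Yes, you can. A dim live stain misleads in deep-rough S. sonnei ΔgalU, which still makes the polymer and needs formalin fixation beforehand to stain well. Your stock has lost the genes for that polymer, so it has none to detect, and Phase II cells remain negative even when fixed.

Carry on with your usual primary incubation, wash, fluorescent secondary and final wash. Subtract the mean fluorescence of the secondary-only tube. With a difference near zero, record Phase I capsule as absent and use the stock as your negative control.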